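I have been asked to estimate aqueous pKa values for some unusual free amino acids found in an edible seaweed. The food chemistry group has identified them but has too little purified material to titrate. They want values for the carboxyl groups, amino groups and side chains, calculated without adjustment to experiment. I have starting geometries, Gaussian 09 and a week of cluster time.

My biggest decision is the solvent model. Anions and zwitterions spill electron density beyond the cavity, and continuum variants deal with that differently. The usual IEF-PCM with UAKS cavities can run about two pKa units high. I will use D-PCM with explicit escaped-charge compensation, which should cut the typical error by half a unit to one unit. Without the compensation, that gain is lost.

1. I will optimize the lowest conformer of every protonation state in solution with IEF-PCM/6-31+G* and compute thermal corrections at that level.

2. I will run single points with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, putting `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the additional PCM section. Each output must show the compensation and the cavitation, dispersion and repulsion terms.

3. I will put water and hydronium through the same procedure. Borrowing experimental solvation energies could spoil the error cancellation.

4. After adding thermal corrections, I will find ΔG for HA + H2O → A⁻ + H3O⁺ in kcal/mol, at 298 K with everything at 1 M. Then pKa = ΔG/1.364 − 1.74.

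5. I will check water autoionization using pKw = ΔG/1.364 − 3.48. This setup should give about 15–16, somewhat above the true 14.

6. I will run familiar amino acids and inspect signed errors by group, to tell offset from scatter.

I must leave the cavity alone, because a tighter one can shift answers by many units. Enlarging the basis tends to raise and worsen the predictions, probably because UAKS radii were fitted with small bases.

My report will allow roughly one unit of error for backbone carboxyls, two for amino groups and three for side chains. Side chains like those of arginine or tyrosine may be several units high. The settings were chosen on the same narrow family that supports them, so any chemically distant compound needs a comparison of variants on known analogues first.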